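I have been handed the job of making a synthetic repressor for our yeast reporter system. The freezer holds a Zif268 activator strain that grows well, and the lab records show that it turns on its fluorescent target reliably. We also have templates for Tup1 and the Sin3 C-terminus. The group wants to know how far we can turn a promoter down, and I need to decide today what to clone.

My instinct is to reuse Zif268, but all I know is that yeast tolerates it as an activator. With either corepressor attached, its chance binding sites could become silenced genes, and I could wait a week with nothing to pick. Moderate expression from a centromeric plasmid would not protect me. I will fuse the domains to nuclear-targeted TetR, whose longer operator is unlikely to occur by chance, and add tet operators to the target. Those fusions should repress and grow normally. Since the evidence is thin, I will compare their colonies with an empty-vector plate.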